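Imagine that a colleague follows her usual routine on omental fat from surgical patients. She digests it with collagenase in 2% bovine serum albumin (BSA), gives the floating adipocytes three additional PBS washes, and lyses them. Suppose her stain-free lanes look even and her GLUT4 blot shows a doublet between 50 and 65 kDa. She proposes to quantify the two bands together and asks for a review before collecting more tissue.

The review should ask her to hold the quantification. Even lanes do not establish equal cellular loading, because BSA can survive those washes and contributes to both the protein assay and the stain. Her upper band may also be false. Carryover can give a signal near 60 kDa with some antibodies, most likely through nonspecific binding, while GLUT4 runs at about 54 kDa.

She should run the existing lysates next to 0.03–3 µg of purified BSA, image total protein, probe for GLUT4, and probe a duplicate strip for BSA. The samples pass if albumin makes up no more than a few percent of the load and the pure BSA is blank with the GLUT4 antibodies. If it gives a band, she should try a different primary or secondary. If albumin is abundant, actin normalization is worth trying, though it is unproven as a fix.

For the remaining patients, she should exclude BSA from the digest as well as the washes, checking cell yield and integrity the first time she does so.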